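You might think that a narrow bootstrap interval settles which brain-scan cleaning pipeline is best. But the denoiser ICA-AROMA starts randomly, and another run removes different components, sometimes reversing a close ranking. Resampling participants from the first run never exposes this.

Chemists face something similar when classifying rings in small excited hydrocarbons by calculated magnetic shielding. The UB3LYP method can pass its spin diagnostic yet make triplet states look much more antiaromatic than a multiconfiguration calculation does, for unsettled reasons. In both cases, the reassuring check leaves the influential choice untouched.

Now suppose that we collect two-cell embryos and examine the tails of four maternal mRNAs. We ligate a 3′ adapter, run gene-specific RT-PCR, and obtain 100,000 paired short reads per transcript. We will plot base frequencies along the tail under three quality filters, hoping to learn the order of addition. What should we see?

Our three filters all examine one preparation, so they can agree while sharing its error. The library corresponds to the single denoising run, and the filters to the spin diagnostic.

That tells us to be suspicious, but the direction has to be learned by experiment. These amplicons can show uridine about as often as adenosine at position one, where other methods find little enrichment. We could wrongly announce that tails begin with uridylation.

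The cause is unknown. We have no seed to change, and no method known to err equally in the opposite direction, so we need independently prepared libraries. Make ribodepleted RNA-seq from two-cell embryos and gather a few dozen junction reads per transcript. Compare the frequency and location of non-A bases separately. If junction uridine fails to replicate, report it as a possibly technical amplicon observation and propose no mechanism.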